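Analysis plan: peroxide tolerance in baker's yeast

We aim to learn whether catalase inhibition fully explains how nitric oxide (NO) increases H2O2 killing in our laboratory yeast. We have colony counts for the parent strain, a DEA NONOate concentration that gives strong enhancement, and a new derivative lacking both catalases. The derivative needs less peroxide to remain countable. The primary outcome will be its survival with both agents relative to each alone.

We will lower the donor as well. In E. coli, sensitization through blocked respiration saturates at low NO, while excess NO protects, so the parental optimum can conceal that route once catalase is absent. Whether yeast behaves likewise needs checking.

We will find the smallest donor dose that stops oxygen consumption and test from there to fivefold higher, plus the parental dose, at peroxide levels around growth arrest. From surviving fractions S, we will calculate I = log10[S(both)/(S(donor) × S(H2O2))]. Reproducibly negative values at any pairing will indicate catalase-independent sensitization.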